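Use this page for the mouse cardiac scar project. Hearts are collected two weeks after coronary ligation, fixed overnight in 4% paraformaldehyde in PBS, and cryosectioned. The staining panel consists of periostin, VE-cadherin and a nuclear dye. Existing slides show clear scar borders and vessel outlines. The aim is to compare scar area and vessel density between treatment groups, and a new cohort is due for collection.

1. **Check the panel before choosing fixative.** Overnight paraformaldehyde can obscure intercalated disc proteins such as N-cadherin. Those experiments should start with plain 3% glyoxal in PBS, leaving out the acetic acid that spoils cardiac junction staining. Our targets are periostin and VE-cadherin, for which glyoxal has no established advantage.
2. **Continue with 4% paraformaldehyde.** Both antibodies already work, and consistent fixation keeps cohorts comparable. Perfuse with PBS to clear blood, follow with fixative, and immerse overnight at 4°C.
3. **Wash and cryoprotect as usual.** Successive nights in 15% and 30% sucrose reduce ice damage during freezing.
4. **Stain the groups together.** Shared antibody mixtures limit batch effects, while a slide without primary antibodies reveals background in the scar.
5. **Measure with fixed settings.** Report periostin-positive area fraction and vessels per unit area for each mouse, because fields from one heart are not independent.
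6. **Include a previously successful block.** Fixative comparisons for these markers are limited, so our own reference tissue is the practical check that staining remains adequate.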